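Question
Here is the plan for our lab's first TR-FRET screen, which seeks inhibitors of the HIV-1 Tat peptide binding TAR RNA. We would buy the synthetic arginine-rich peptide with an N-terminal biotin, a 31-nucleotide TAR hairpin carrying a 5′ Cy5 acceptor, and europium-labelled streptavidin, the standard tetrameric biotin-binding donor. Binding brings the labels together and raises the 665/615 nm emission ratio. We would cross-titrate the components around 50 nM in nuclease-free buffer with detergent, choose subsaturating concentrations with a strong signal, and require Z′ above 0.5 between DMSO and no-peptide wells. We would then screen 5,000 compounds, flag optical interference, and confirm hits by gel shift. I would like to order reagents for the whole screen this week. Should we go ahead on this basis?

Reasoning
Your format is sensible, and I would expect it to give a signal. What matters before ordering is whether a strong signal and a good Z′ could appear without the Tat–TAR recognition you want to inhibit.

Direct sticking of the RNA to streptavidin, or chance proximity between labels, would also appear in your no-peptide wells, so those are covered. Detergent and nuclease-free buffer reduce aggregation and degradation, and you already plan to flag optical artefacts.

Nonspecific binding by the peptide is harder to dismiss. Tat is known to recognize the three-nucleotide bulge of TAR, but its arginine-rich segment also binds RNA generally through charge. Streptavidin can gather up to four of these peptides into one highly cationic particle, which could grip a hairpin at several points whether or not the bulge is there. Choosing concentrations for strong signal might favour exactly that arrangement, even below saturation.

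Would your checks notice? Removing the peptide abolishes both kinds of binding, so Z′ could be excellent either way. Gel shifts would reject some false hits, but a general RNA-binding cation could pass both assays. More seriously, confirmation cannot recover a true bulge-binding inhibitor that the screen missed because the clustered peptides held on elsewhere. I cannot tell whether this mode will dominate in your buffer, but it is a substantial risk, and I am confident that the present validation would not reveal it.

You can distinguish the two by titrating unlabelled TAR and an otherwise matched hairpin lacking the bulge as competitors in the assembled assay. Specific recognition should make normal TAR compete at clearly lower concentrations, ideally by severalfold or more. Similar curves would indicate mainly generic RNA binding, in which case you should reduce peptide loading toward one or fewer per streptavidin tetramer and repeat the comparison.

So order only pilot quantities and those two competitors this week. Choose your conditions for their discrimination between the hairpins, and buy for all 5,000 compounds once the same conditions also give Z′ above 0.5.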